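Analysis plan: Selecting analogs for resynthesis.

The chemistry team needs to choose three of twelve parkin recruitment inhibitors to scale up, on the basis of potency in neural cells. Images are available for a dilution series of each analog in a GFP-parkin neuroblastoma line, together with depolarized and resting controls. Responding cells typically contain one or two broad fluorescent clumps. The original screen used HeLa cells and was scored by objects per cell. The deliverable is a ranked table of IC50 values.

The usual first move would be to fit curves to object counts. However, partly inhibited clumps can persist, so active analogs could look weak despite good control separation.

We will instead fit two per-cell measures, summarized by well: total punctum area, and mean punctum intensity divided by mean intensity of the remaining cytoplasm. Segmentation will retain large clumps. Cells lacking puncta will contribute zero area and no ratio, and their frequency will be reported. Analogs will be ranked on these curves across independent plates, with any that reduce cell number or alter mitochondrial clustering flagged before selection.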